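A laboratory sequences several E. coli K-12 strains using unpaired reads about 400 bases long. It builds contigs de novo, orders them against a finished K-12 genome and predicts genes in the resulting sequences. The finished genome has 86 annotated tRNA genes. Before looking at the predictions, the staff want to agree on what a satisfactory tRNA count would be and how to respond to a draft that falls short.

**Question 1. What count should they expect, and why?**

They should expect about 46, or roughly half. Many tRNA genes occupy tandem arrays or rRNA operons, where repeats longer than a read interrupt assembly. Ordering may then discard the short leftover contigs. A range of 39–53 is an unvalidated starting point, which they should recentre on the median of trusted drafts from their own pipeline.

**Question 2. Could they predict the count by reducing each array to one copy of each gene?**

No, that overestimates it, because an array that breaks a contig usually vanishes whole. They should take the reference total and subtract all tRNAs in rRNA operons and all those in repetitive arrays at least about a read long. A few will escape loss.

**Question 3. Should a draft with 37 be sequenced more deeply?**

They should first align it to the reference. Absences at shared repeat breaks are ordinary, while missing solitary genes in unique DNA need investigation. Extra coverage will not restore the repeated loci, but reads spanning them should.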